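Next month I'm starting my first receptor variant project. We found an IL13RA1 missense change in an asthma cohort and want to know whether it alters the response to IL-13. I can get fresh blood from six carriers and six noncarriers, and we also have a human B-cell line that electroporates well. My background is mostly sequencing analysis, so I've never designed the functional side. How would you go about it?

I'd use the cell line to test causality and the blood for confirmation, since six donors per group will reveal only large effects.

1. Confirm that IL-13 induces phosphorylated STAT6 (pSTAT6) and its downstream target CD23 in your line by flow cytometry.
2. Knock out IL13RA1, then restore reference or variant receptor at comparable, modest expression, including an empty vector control. Endogenous editing is better for subtle effects.
3. Measure surface receptor, 15-minute pSTAT6 and CD23 at 24 to 48 hours across 0.01 to 100 ng/mL IL-13, with IL-4 as a control. Compare EC50 and maximum across three independent experiments.
4. Repeat in donor naive B cells, processing carriers alongside noncarriers. Make CD23 induction over time-matched untreated cells your main readout, since donors vary in a truncated IL-13Rα1 isoform that triggers pSTAT6 but can dampen later responses.

IL13RA1 is X-linked, so match by sex as well as ancestry and treatment. Practice on noncarrier blood before booking your carriers.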